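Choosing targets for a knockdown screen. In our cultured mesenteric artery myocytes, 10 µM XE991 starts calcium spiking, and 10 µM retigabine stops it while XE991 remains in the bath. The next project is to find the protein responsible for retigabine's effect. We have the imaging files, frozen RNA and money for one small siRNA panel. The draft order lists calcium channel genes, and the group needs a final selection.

Hold the order until you know how much Kv7 current survives the blocker, because the draft may omit the responsible protein. At 10 µM, XE991 leaves Kv7.5-containing channels roughly half active, and retigabine can drive their current beyond its starting size. Kv7.4 is strongly inhibited and hardly recovers.

1. Run quantitative PCR for KCNQ1–5 and support it with immunostaining, since subunits vary between cultures. Do not rank them by antibody brightness.
2. Record Kv7 current in vehicle (Iv), XE991 (Ix) and XE991 plus retigabine (Ir). This step matters most, because spiking does not prove full block. It also checks locally a rescue on which other groups' findings are mixed.
3. Compute (Ir − Ix)/(Iv − Ix). A value around one or higher means that the lost current has been replaced.
4. Record voltage alongside calcium, because Kv7 rescue should repolarize cells as spiking ends.
5. Put KCNQ5 first on the order if it dominates and current recovers. Prioritize calcium channels if retigabine still works after you have verified almost total block.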